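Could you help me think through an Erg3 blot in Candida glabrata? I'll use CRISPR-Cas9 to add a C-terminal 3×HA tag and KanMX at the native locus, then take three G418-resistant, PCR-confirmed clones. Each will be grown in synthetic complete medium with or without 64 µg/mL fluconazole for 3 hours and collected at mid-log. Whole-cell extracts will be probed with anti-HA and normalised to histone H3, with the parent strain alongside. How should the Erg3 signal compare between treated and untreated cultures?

Fluconazole inhibits Erg11, and the resulting fall in ergosterol activates Upc2A, which increases transcription of ERG3 and other pathway genes. Your tag leaves the native promoter in place, and three hours is enough for new protein to accumulate. C. glabrata generally keeps growing over that interval at 64 µg/mL, and histone H3 is a reasonable reference.

The tag could affect the function, ER retention or turnover of Erg3, while replacing the native 3′ region could shift its basal level. To hide the response, though, it would have to destabilise the protein severely or disturb sterols enough to induce the pathway fully without drug. That is unlikely for a small epitope, and a constant effect on abundance cancels when you compare each clone with itself. Erg11 is untagged, so the drug's target is unchanged. Similar growth of the clones and parent, with and without fluconazole, would be useful reassurance.

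You should see a stronger Erg3-HA band after fluconazole in all three clones, roughly twofold to severalfold after normalising to H3, with no corresponding band in the parent. Since Erg3 is a membrane protein, warm the samples in loading buffer without boiling, and keep both signals within the linear range.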